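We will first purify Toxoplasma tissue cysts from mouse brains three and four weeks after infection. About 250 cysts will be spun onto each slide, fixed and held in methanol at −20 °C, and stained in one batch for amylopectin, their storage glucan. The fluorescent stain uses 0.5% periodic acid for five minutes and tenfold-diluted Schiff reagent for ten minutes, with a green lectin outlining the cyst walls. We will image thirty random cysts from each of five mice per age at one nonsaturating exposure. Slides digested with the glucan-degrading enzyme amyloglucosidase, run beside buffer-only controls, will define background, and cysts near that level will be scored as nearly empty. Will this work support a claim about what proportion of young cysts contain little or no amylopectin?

Your claim depends on a dim cyst being an empty one, so what matters is whether a cyst could contain glucan and still look dim. The digested slides deal with the opposite error. Periodate also oxidises sugars in the wall and other glycoconjugates, and amyloglucosidase shows how much signal those contribute. It cannot show how much amylopectin went undetected.

Sampling worries me little. With 150 cysts per age, a proportion near one half carries a margin of about eight percentage points, somewhat more if mice differ. That is adequate for a broad estimate.

The staining is less secure. Periodate creates aldehydes, and Schiff reagent converts them into a fluorescent product. Brief treatment with tenfold-diluted reagent may label only a fraction of them. That helps keep full cysts within range, but can push modest stores down towards background, especially at an exposure that accommodates the brightest cysts.

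Fixation could add to this. Glucan is poorly soluble in methanol, so the storage liquid itself should dissolve little. But methanol strips membranes without crosslinking the cytoplasm, and the subsequent steps are aqueous. Large crystalline granules should stay put, whereas small particles and loosely packed chains could wash out. Young cysts still building their stores may hold more of that vulnerable material. Your buffer-only slides would suffer the same loss, and staining in one batch would merely make it consistent. Both effects move cysts into the very category you want to count, while every control appears to work.

As written, I would not trust this to give the proportion of nearly empty cysts. I think overestimation is a substantial risk, although I cannot predict its size. Before committing everything to methanol, split a preparation from each age and make two crossed comparisons: paraformaldehyde against methanol fixation, and stronger against diluted Schiff reagent, each with its own digested control. Then score the main series under whichever condition reveals the most enzyme-sensitive signal in the faintest cysts.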